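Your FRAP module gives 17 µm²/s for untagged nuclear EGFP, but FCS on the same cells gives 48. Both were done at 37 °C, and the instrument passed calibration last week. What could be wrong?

The FRAP value is the likelier one to be wrong, most probably because EGFP diffuses during the bleach and before the first frame. At 48 µm²/s it moves about 3 µm in 50 ms, so the bleached region becomes wider than the one you drew, and a fit using the nominal radius underestimates D. Calibration would not catch this.

To check, measure the radial profile in the first post-bleach frame. An effective radius about 1.7 times the nominal one would roughly account for your gap. Refit with a one-component model that simulates the actual bleach and delay, matches that profile and includes the nuclear boundary. For new data, use a single bleach of 20 ms or less, minimal delay, and frames every 10 to 20 ms. Then try two or three spot sizes, since apparent D rising with radius suggests timing is still limiting.

A slow pool of a few percent can also lower the fitted D, because it stays in the beam and bleaches more deeply. Whether free EGFP has one is disputed, so add it only if it removes a reproducible mismatch in your averaged residuals, then compare the fast D with FCS.

FCS could also be reading somewhat high, though 48 µm²/s is plausible against typical values of around 20 to 40. Halve the laser power and see whether D falls, since bleaching shortens the apparent transit time. Include a blinking term, and confirm that the calibration used the dye's diffusion coefficient at the actual temperature.

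If the bleach cannot be modeled or made fast enough, report the FCS value after those checks and keep FRAP for slower proteins.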